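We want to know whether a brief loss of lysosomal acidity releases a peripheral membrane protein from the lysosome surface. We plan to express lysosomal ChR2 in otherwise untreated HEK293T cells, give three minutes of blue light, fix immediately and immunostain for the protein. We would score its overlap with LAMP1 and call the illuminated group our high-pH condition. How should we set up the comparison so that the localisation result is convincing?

Your high-pH group would actually have a lower pH. In HEK293T cells whose V-ATPase is running, 488 nm activation of lysosomal ChR2 acidifies the lumen within minutes, despite the channel's proton conductance. Any protein release would be assigned to the wrong change.

Build that group with mCherry-tagged, lysosome-targeted NpHR3.0, a chloride pump that raises lysosomal pH under 594 nm light.

Before fixing anything, establish the direction in sister dishes coexpressing lysosomal pHluorin. Stimulate at 594 nm, image at 488 nm and follow them for three minutes alongside tag-only cells given exactly the same light. Look for progressive brightening relative to those controls.

Next, apply that illumination to your staining dishes, including tag-only ones, fix at three minutes and compare overlap with LAMP1 between the two constructs.

NpHR3.0 also changes lysosomal voltage and calcium, either of which could affect a surface protein. Report any release as a response to pump activation accompanied by rising pH, and start the staining series once the pHluorin traces show that rise.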